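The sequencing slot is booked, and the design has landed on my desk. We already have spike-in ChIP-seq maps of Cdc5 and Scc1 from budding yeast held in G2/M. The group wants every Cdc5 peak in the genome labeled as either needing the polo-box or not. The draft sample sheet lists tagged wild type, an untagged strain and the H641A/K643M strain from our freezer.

I'll be calling a peak independent whenever it survives in the mutant, so everything rests on that mutant really being unable to dock. The freezer strain fails this requirement. It lacks only the phosphate pincer, and I should expect cohesin peaks to stay at half height or better, despite their near-total reliance on the polo-box and Scc1 serines. Deeper sequencing would just make me more confident in the wrong labels.

I'll add W517F/V518A/L530A, which disrupts the cleft that holds the peptide, and classify peaks with that. W517F/H641A/K643M can be my backup. The triple cleft allele won't support growth, so I'll put it under its own promoter alongside repressible wild-type CDC5. Every culture gets about 30 minutes of repression in G1, then release into G2/M arrest while still repressed.

After checking protein levels, I'll score each peak as (mutant − untagged)/(wild type − untagged), using calibrated ChIP/input. Arm cohesin peaks should approach zero. Subtelomeric signal should persist, and only peaks that survive the cleft allele will go on my list for other recruitment routes.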